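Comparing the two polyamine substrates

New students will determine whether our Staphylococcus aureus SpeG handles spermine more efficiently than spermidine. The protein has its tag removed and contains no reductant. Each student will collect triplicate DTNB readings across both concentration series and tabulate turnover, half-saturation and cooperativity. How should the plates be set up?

1. Adopt all the conditions below. Together they give over a thousandfold greater apparent efficiency and less cooperativity than starting a warm, detergent-free reaction with untreated enzyme. Which one matters is undetermined.
2. Prepare 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. Exclude albumin, which can be acetylated.
3. Freeze enzyme in this at 100 µg/mL and −80 °C with 4 mM test polyamine to begin pre-incubation. Keep polyamine-free aliquots and assay them identically to isolate its contribution.
4. Make stocks in buffer with 0.4 mM polyamine, at 40 nM monomer for spermine or 100 nM for spermidine. Dilute twentyfold into double-strength polyamine, covering up to 1.5 mM final, including 10 µM carryover. Test whether waiting changes rates, since no holding time is established.
5. Start 50 µL with 50 µL of 2 mM acetyl-CoA and incubate for five minutes at 22 °C. Stop with guanidine and develop with DTNB against blanks and thiol standards.
6. Check linearity, because dilute substrate can run down. If it fails, first try less enzyme or time.
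7. Compare Hill and Michaelis–Menten fits, since spermidine stays cooperative. Tabulate the constants with conditions and addition order.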